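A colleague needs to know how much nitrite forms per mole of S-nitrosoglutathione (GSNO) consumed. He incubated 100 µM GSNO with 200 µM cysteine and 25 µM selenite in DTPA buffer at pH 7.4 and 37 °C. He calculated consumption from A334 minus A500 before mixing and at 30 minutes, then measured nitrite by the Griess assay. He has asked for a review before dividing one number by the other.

Remeasure GSNO consumption from a spectral time course before calculating any yield. At this selenite dose, GSNO probably disappeared within about five minutes. Secondary products then build broad absorbance that settles at a steady level and persists after A500 is subtracted. The spreadsheet counts that signal as unreacted GSNO.

The starting absorbance is only about 0.09 in a 1 cm cell, so a few hundredths from products could nearly halve the denominator and nearly double the yield. His two readings cannot reveal the size of the error.

He should repeat the experiment as follows.

1. Record GSNO alone, add selenite followed by cysteine, and acquire 250–600 nm spectra at 30-second intervals for 30 minutes.
2. Graph A = A334 − A500 and note the value and time of its minimum. Examine uncorrected A480 for the rise that signals secondary products.
3. Calculate f = (A_start − A_min)/A_start. If the curve turns upward, f is a lower bound because the two phases may overlap. Absence of the 334 nm band supports essentially complete consumption.
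4. Run cysteine and selenite without GSNO to see the product spectrum. Avoid subtracting it, since GSNO may alter product formation. Also run GSNO and cysteine without selenite, which should lose little.
5. Measure nitrite in the repeated reaction and divide its concentration by f × 100 µM. Where f is a lower bound, the resulting yield is an upper bound. If the spectra support completion, use the full 100 µM.
6. Add a reaction with 0.5–3 µM selenite, where consumption should be easier to read. If rates are wanted too, fit only the descending data to A(t) = c + a·exp(−bt).

Nitrite recovery may reach only about 70% even when all the GSNO has gone. He should therefore not treat a nitrite shortfall as confirmation that the reaction stopped partway.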